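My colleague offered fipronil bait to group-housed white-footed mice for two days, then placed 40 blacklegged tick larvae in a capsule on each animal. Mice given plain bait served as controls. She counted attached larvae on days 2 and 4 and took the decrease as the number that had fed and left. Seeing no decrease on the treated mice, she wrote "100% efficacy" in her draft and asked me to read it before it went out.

The claim should come out, and a footnote would not rescue it. Many feeding larvae are never seen under the microscope. Dead ones remain attached, and newly visible ones take the place of those that depart, so subtraction tends to overstate protection. Her draft can say, "There was no net detachment, and completed feeding was not measured."

To obtain an efficacy, she should repeat the challenge with about ten mice per group, each caged alone on wire over water. She should collect larvae twice daily from infestation through day 4, continuing while any still feed, and separate replete from flat ones. With C and T as mean replete larvae per control and treated mouse, efficacy is 100 × (C − T) / C. About eight weeks later, she should recalculate it using molted nymphs.

Shared bait hides individual intake, and one light eater could produce all the survivors. I would want each mouse's yield listed beside its plasma fipronil sulfone, along with confirmation that every control produced replete larvae.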